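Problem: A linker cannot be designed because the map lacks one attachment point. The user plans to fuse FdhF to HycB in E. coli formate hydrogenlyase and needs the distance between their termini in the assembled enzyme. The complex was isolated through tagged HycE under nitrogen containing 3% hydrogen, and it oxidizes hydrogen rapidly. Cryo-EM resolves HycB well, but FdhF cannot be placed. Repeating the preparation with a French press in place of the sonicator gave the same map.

A fully active hydrogenase preparation can contain almost no FdhF, because the conditions that protect the metal centres do not preserve this attachment. The subunit is largely lost during purification under hydrogen, however the cells are broken. Partial occupancy survives in air.

Remedy: Start again from fermentatively grown cells and work aerobically from lysis until the grids are frozen. Retain the 1 mM DTT in the lysis buffer. Extract membranes with 0.5% LMNG, then use 0.005% for nickel capture and gel filtration. Collect the earlier major species, choosing fractions by co-elution of the 80 kDa band, and confirm FdhF by mass spectrometry. Sort out the particles that carry it, check that it touches HycB and HycF, and measure between the termini in that reconstruction.

Caution: Air sharply lowers activity and appears to harm the [NiFe] site. The linker will be based on an air-exposed structure, so allow some slack and assay the fusion anaerobically. The reason for FdhF loss is unsettled, so verify retention on one batch first.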